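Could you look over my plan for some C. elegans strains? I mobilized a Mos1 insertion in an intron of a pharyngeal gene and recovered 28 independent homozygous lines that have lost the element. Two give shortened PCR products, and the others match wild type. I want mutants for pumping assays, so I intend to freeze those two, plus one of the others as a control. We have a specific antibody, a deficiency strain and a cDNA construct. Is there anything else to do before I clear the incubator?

Clearing the incubator now could cost you a mutant and leave you with a control that lacks the protein. Your PCR cannot see very small changes or lesions outside the amplicon. In flies, complete Minos excision with intact exons can still leave a line without detectable protein. That rests on one allele, and I cannot give you a frequency for worms, but staining your 28 lines will check it directly.

1. Confirm that the antibody stains the normal pharynx and that the signal disappears in a known null, or in deficiency homozygotes that develop far enough to score.

2. Stain all 28 lines, whatever their band size, with positive and null controls in each batch. This is the essential change to your plan.

3. Collect unsaturated images and calculate S, the mean pharyngeal intensity minus background from that image. Express each line as (S_line − S_null)/(S_control − S_null). Keep lines that repeatedly fall below the spread of control worms. Drop normally stained lines only if there is no other sign of a lesion, since inactive protein may still stain and some isoforms may lack the epitope.

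4. Put each candidate over the deficiency, and over an independent null if you can obtain one. Compare staining and pumping rate with the corresponding heterozygous controls. Retain those that fail to complement, and test rescue with your cDNA.

5. Sequence the entire gene, including introns, in the candidates, the parental strain and a precise excision. This separates new changes from existing polymorphisms. Your control must show normal staining and pumping.

6. If only a small noncoding change appears, examine its conservation among Caenorhabditis species. Keep a genetically confirmed allele either way.

These tests will not prove that a particular change is causal or exclude a hidden rearrangement. An unstained worm may also retain some function, so repeat your main pumping result with an independent allele.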